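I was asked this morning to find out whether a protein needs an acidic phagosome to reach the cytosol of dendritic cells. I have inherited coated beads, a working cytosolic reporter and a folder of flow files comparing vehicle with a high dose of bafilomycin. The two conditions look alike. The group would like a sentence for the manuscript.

Writing "pH independent" today would confuse adding a pump inhibitor with neutralising the compartment. Even 0.5 µM bafilomycin can allow a slight pH drop, and the protein might need no more than that. Reports conflict on this, so I have to look in our own cells.

What I need most is a pHrodo time course on equivalent, internalised beads. Treated cells could look dim beside vehicle while still brightening from their own baseline. I will therefore divide their rise from baseline by the rise in vehicle cells, remembering that this fraction is not a pH.

I also need to neutralise by another route. I will run ammonium chloride alongside both existing conditions, present throughout at the lowest dose that flattens the trace, after checking that the reporter tolerates it. Continued escape under both drugs, with neutralisation verified, would make acid dispensable as far as our assay can tell. A block by the base alone could reflect a need for mild acidity, or else swelling and disturbed trafficking.

For now, my sentence is: "Bafilomycin did not detectably reduce escape, suggesting that strong acidification is unnecessary, but a requirement for mildly acidic pH remains possible."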